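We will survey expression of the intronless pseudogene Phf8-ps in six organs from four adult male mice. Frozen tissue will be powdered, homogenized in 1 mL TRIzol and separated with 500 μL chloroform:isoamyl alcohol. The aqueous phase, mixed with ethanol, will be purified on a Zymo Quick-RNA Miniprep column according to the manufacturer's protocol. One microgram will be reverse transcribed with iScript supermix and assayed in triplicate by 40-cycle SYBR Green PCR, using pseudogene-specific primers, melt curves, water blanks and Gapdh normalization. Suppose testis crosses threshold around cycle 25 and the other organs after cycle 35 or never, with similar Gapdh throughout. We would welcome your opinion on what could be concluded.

An intronless target gives the same amplicon from genomic DNA as from cDNA, so neither melt curves nor water blanks would identify DNA carryover. Here, however, phase separation removes most DNA, and the standard Quick-RNA procedure includes DNA removal and on-column DNase treatment. A threshold near cycle 25 implies roughly thousands of copies, equivalent to around ten nanograms of mouse DNA per reaction. The other organs carry the same locus and underwent the same extraction, yet give at least a thousandfold less signal. Such heavy contamination confined to testis in four mice is implausible, although traces could explain the late signals elsewhere.

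Cross-amplification of the parent Phf8 transcript is also unlikely to explain the pattern. The primers are pseudogene-specific, and Phf8 is broadly expressed, so appreciable cross-priming should produce signal in other organs too. Gapdh is an imperfect reference across tissues, but its similar values argue against failed reactions, and its biological variation could not account for ten cycles.

The supported conclusion is that Phf8-ps is transcribed in adult mouse testis and is strongly testis-enriched among the six organs examined, by roughly a thousandfold or more if amplification is efficient. Signals after cycle 35 should be reported as at or below the reliable detection limit, without claiming either weak expression or complete absence. A testis reaction without reverse transcriptase and sequencing of the product would be simple confirmations. The result does not identify the expressing cell type or establish translation or function.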